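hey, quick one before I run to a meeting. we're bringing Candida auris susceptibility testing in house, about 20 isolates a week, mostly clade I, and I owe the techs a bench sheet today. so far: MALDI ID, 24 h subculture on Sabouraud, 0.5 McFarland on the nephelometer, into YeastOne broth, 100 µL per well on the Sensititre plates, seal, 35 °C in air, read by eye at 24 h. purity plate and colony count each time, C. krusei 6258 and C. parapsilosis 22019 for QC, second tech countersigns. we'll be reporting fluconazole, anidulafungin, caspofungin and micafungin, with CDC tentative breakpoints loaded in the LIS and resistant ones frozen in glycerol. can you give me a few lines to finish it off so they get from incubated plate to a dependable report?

Between the incubated plate and the report, I am looking for places where a colour could become the wrong category. Your purity plates and colony counts cover mixed cultures and inoculum errors. Slow growth could mimic susceptibility, but the routine growth-well check catches that. Fluconazole trailing is handled by the kit's endpoint, and most clade I isolates will be plainly resistant anyway.

Caspofungin worries me more. The dye reports metabolism, and C. auris can be inhibited at low caspofungin concentrations yet grow again at higher ones as it remodels its cell wall. Those wells can turn pink without any FKS1 resistance mutation, and sometimes the inhibited gap is barely visible. The LIS would then turn a misleading MIC into a resistant result, potentially steering treatment away from the first-line class. Your QC strains could pass and both techs could agree, so neither safeguard would catch it. Anidulafungin and micafungin are much less prone to this.

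I am fairly confident that false caspofungin resistance is the main risk, so I would add one precaution, a hold on those results, and finish the sheet like this: "At 24 hours, confirm that the growth well is pink and that purity, colony count and QC are acceptable. If growth is inadequate, reincubate according to the kit insert. Reading from low to high concentration, record the first well with substantially less colour change than the growth control. Note any caspofungin regrowth above that well, but do not raise the MIC for it. Apply the CDC tentative resistance breakpoints of at least 32 µg/mL for fluconazole, 4 for anidulafungin and micafungin, and 2 for caspofungin. If caspofungin alone among the echinocandins reads resistant, withhold that result, release the others and refer the isolate for FKS1 sequencing. If anidulafungin or micafungin reads resistant, report it and notify the clinical team promptly. Countersign the report and freeze resistant isolates, including those on hold."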